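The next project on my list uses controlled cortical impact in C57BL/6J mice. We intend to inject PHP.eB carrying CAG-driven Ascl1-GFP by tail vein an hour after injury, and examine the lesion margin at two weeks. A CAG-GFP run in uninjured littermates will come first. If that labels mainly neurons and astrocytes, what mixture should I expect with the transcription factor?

Two things change between the preview and the experiment: the state of the tissue and the gene being carried. Either might alter the barrier that a blood-borne vector has to negotiate, so an unchanged shell and promoter are weak grounds for expecting unchanged labeling.

In stroke, intravenous PHP.eB with a plain reporter goes from labeling little endothelium to labeling a great deal, yet NeuroD1 cargo nearly abolishes that vascular signal within a week. With no known mechanism, I can't transfer either effect to trauma, CAG or Ascl1. Still, impact damages vessels and Ascl1 changes gene expression, so I suspect that the littermates could have me attributing effects to the wrong cells.

I won't quote a mixture until I have mapped Ascl1-GFP itself after impact, at our dose, route and time. I'll run injured and uninjured reporter groups beside it, which should separate the contribution of injury from that of cargo. Brains from days 3, 7 and 14 will be stained for GFP, Ascl1, CD31, NeuN and glial markers. Since Ascl1 may change cell identity, I'll add independent lineage tracing to learn what the labeled cells originally were.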